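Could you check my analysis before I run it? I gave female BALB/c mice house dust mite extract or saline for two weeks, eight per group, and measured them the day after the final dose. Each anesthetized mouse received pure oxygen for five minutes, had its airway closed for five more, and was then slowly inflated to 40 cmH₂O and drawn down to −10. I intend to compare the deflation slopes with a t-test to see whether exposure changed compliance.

Your analysis is suitable. I would worry if your values came from oscillometry or loops begun in air-filled lungs, because those show only a few percent of compliance loss in mite-exposed mice whose full-range loss is about a third. However, your oxygen and closure steps degassed the lungs, so you already have full-range curves.

Check the traces for leaks and incomplete gas absorption. Then calculate ΔV/ΔP over one linear deflation window, around 3–7 cmH₂O, for every mouse. Run your t-test and report the difference in full-range compliance with its confidence interval.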